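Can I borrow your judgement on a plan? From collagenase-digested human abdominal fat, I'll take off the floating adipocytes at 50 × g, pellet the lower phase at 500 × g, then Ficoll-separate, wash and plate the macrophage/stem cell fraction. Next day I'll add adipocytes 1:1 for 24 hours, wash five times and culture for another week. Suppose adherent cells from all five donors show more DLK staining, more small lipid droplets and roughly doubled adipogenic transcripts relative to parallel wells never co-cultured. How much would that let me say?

The separation runs on buoyancy. A mature adipocyte is mostly triglyceride, so it floats even at 50 × g, while macrophages and stromal cells pellet at 500 × g. Ficoll and washing give stray adipocytes further chances to be left behind, and any that reach the dish tend to float clear of the plastic.

Could a few still come through and later pass for new fat-lineage cells? To produce your result, they would have to be more abundant in the co-cultured wells. But both sets of wells come from the same preparation for each donor, so anything carried through isolation contributes to both baselines. Only one set gets the adipocytes you add deliberately, but those float above the adherent layer for just a day and are followed by five washes. The readout also fits poorly with leftovers. A mature adipocyte has one large droplet and little DLK, which is a preadipocyte marker, whereas you would be seeing more DLK and small droplets in attached cells. I wouldn't change the isolation over this.

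So you could say that 24 hours of exposure to adipocytes shifts the adherent fraction towards a preadipocyte and early adipogenic phenotype, evident a week later. Staining, morphology and transcripts all point the same way, and agreement across five donors makes that a reasonable conclusion. Analyse it as five paired comparisons, averaging replicate wells within each donor, and show each donor's fold change.

Keep the wording at the level of the population, since that is what you measured. The experiment doesn't identify which cells responded, or whether existing precursors multiplied or other cells acquired the markers. As evidence that adipocyte co-culture promotes fat-lineage features in this fraction, it stands.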